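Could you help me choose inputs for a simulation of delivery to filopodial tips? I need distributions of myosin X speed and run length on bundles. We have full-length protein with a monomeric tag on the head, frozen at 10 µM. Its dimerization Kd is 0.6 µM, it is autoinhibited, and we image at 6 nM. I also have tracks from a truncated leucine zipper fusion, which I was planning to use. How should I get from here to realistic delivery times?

First record the full-length motor, diluting your 10 µM stock to 6 nM and loading it immediately into a waiting chamber. Dilute afresh each time. Although equilibrium predicts 2% dimer, the sample starts near 84%, and enough active dimers remain for tracking without cargo, probably because they separate slowly. Autoinhibition leaves an active minority. Count runs against time since dilution to find your window.

Build the simulation from those speeds and run lengths. A zipper fusion can halve speed on bundles, inflating delivery times, so use your existing tracks only if they match the native ones.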